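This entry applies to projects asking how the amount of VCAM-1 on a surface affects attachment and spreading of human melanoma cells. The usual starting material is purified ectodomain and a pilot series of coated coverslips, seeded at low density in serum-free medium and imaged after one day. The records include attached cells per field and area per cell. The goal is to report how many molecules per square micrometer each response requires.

Do not derive this number from the coated coverslips. Cells can attach to glass, apparently using proteins they release, and that baseline can flatten the response to an active ligand. Step 3 matters most.

1. Obtain hexagonal arrays of approximately 5 nm gold dots on glass, prepared by block copolymer micelle nanolithography. Verify each batch by electron microscopy, because the dose depends on the geometry.
2. Select spacings such as 30, 55, 70, 85 and 140 nm. Calculate molecules/µm² as 1.155 × 10⁶/d², with d in nanometers, assuming single occupancy. Cover native membrane density down to loss of attachment so that the transition is included.
3. Passivate the remaining glass with polyethylene glycol (PEG) silane. This keeps cell-derived proteins from forming a second substrate, which omitting serum does not ensure.
4. Apply thiol-nitrilotriacetic acid, followed by nickel, to turn each dot into a His-tag anchor.
5. Incubate with VCAM-1 ectodomain at 1 µg/mL in PBS overnight at 4°C. Its His tag must be membrane-proximal so that the binding region faces the cells.
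6. Perform five 15-minute washes to remove free protein, and then seed.
7. Require essentially no cells on PEG-only glass, and no staining or cells beyond the pattern. Otherwise, attachment cannot be credited to the tethered ligand.
8. Include laminin as a positive control and bare glass to show the background. Findings differ between labs, and the rationale comes from neural cultures, so check it for each cell line.
9. Analyze counts and areas separately, because one may decline gradually while the other has a threshold. Add spacings near abrupt changes.

If arrays are unavailable, accept another surface only when its ligand-free version stays cell-free throughout the culture period. Do not assume that albumin blocking achieves this. When reporting differences from coated glass, note that tethering also changes ligand orientation and uniformity.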